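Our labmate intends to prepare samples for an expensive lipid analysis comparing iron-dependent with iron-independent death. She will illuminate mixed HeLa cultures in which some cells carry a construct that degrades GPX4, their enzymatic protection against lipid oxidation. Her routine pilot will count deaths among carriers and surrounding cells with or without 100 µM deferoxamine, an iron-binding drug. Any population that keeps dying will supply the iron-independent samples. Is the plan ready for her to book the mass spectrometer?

The pilot needs another treatment first. With light-induced GPX4 loss in HeLa cells, carriers die despite 100 µM deferoxamine, although spread is inhibited. The membrane-permeable chelator 2,2′-bipyridyl protects both populations at 100 µM. She therefore risks paying to compare two iron-dependent deaths.

As other labs' results are mixed, she should put both chelators beside vehicle on her own plate, with matched DMSO and dark controls. She should locate carriers before illumination and draw separate death curves for them and the surrounding cells. If bipyridyl alone rescues carriers, she should confirm that GPX4 is still lost. Bipyridyl binds other metals too, so she should also try the lipid antioxidant ferrostatin-1 at 3–5 µM before the light.

"What makes deferoxamine miss those cells?" she might ask. "Would the reason change what I do?"

Probably it reaches iron inside cells poorly. It could instead give weak protection everywhere, enough only for cells that retain GPX4. Under either explanation, its failure cannot define an iron-independent sample. She should run the expanded pilot and drop that label for any population either chelator rescues.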